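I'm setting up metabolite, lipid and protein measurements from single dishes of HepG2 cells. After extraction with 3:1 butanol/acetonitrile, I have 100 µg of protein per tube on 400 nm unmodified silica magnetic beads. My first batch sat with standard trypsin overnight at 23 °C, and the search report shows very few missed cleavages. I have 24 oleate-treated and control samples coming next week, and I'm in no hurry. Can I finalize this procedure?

I would change the digestion first. On these beads, a short, hot digest with heat-stable rapid trypsin should give roughly a quarter more proteins. Your cleavage figure cannot reveal that gap, because anything still stuck to the silica never enters the calculation.

1. Take up each bead pellet in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
2. Add rapid trypsin at 1:10 enzyme to protein. Do not assume your current enzyme can stand the heat.
3. Mix at 60 °C and 1,000 rpm for 40 minutes.
4. Draw off the liquid on a magnet, acidify it with 50 µL of 2.5% trifluoroacetic acid, and desalt.

The advantage has not been established across cell lines, so use this week to put four matched HepG2 aliquots through each procedure. Choose on protein and peptide numbers, sequence coverage and quantitative precision. If the hot digest wins on those while leaving more sites uncut, adopt it for all 24 samples.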